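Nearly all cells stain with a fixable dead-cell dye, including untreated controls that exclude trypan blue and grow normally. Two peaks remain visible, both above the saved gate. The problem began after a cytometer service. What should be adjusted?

Adjust the detector voltage or gain for the viability channel, then redraw the gate. The service probably changed the sensitivity, leaving your saved gate too low. Fixable dyes label surface amines on live cells, so your lower peak is almost certainly live and the upper one dead.

Heat an aliquot at 65 °C for about five minutes, cool it, mix it equally with healthy cells and stain as usual. Run this alongside unstained cells and stained healthy cells. Lower the voltage until the live peak is near its old position and the dead peak is comfortably on scale, then gate in the valley. The healthy sample should now roughly agree with trypan blue. Recalculate compensation and save a new template.

If the shift is large or other channels have moved, run the QC beads and ask whether the lasers, filters or baseline were changed. Titrate the dye down only if the instrument checks out and live cells remain too bright.

Files collected since the service can usually be rescued by regating, provided both peaks are on scale and the compensation is corrected.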